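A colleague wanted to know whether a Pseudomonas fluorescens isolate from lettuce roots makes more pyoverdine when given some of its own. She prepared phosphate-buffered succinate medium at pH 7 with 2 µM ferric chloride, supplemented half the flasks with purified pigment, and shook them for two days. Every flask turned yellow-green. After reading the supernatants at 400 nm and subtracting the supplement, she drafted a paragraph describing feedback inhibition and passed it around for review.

The conclusion should wait for a repeat with ferrous sulfate. In this medium, 2 µM ferric chloride leaves untreated cells short of iron and producing heavily. Supplied pyoverdine brings them iron, so even an inducer can look inhibitory. Fresh ferrous sulfate at the same concentration can keep the control repressed through two days of shaking, without a chelator.

She should dispense iron-free medium into acid-washed flasks and add 0, 1 or 10 µM pyoverdine first, so that it can capture iron before precipitation. Next she should dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and promptly add 2 mL per liter. A ferric set belongs alongside. Two days after light inoculation, net synthesis in µM is supernatant A400 (1 cm path) divided by 0.019, minus the dose.

The evidence for this salt effect comes from one P. putida strain, so she must confirm that her untreated ferrous cultures grow with almost no pigment, titrating to the lowest repressing iron level otherwise. Net synthesis above that baseline would indicate stimulation.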